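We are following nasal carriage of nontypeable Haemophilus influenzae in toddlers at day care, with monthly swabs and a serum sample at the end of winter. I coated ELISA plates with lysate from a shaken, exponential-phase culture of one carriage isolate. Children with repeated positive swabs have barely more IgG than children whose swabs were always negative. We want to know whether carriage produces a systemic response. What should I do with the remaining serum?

Use it to compare your present coating with a biofilm lysate. Antibodies from pneumococcal carriage can bind broth lysate weakly because colonizing cells grow as biofilms and express different proteins. Haemophilus also forms biofilms, so your plates may be hiding a difference. This is an extrapolation from limited evidence, and the paired assay will test it.

1. Screen your isolates by staining washed, dried 24-hour cultures with 0.1% crystal violet. Choose a strong biofilm former, because a weak one is unlikely to add much signal.
2. Grow that isolate in your usual supplemented medium, both undisturbed in polystyrene dishes and shaken to mid-log phase. Wash the dishes twice with PBS and keep the attached cells.
3. Lyse the preparations identically, measure protein by BCA, and coat each at 2 µg/mL with low, equal detergent.
4. Titrate all sera on both coatings, checking that a negative control stays low on each.

Report both readouts and each child's ratio of background-corrected biofilm signal to broth signal, unless the latter is near background. Compare the groups on each coating, remembering that swab-negative children may have carried the organism earlier.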